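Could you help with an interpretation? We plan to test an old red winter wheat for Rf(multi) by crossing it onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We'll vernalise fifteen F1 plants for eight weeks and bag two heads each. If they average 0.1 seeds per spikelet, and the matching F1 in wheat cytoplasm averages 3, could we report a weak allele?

You would be turning the fertility of one hybrid into the strength of one allele. Those can differ widely, because what a gene achieves also depends on the plant that carries it. Your control would implicate the cytoplasm without tracing the failure to your wheat's 1BS arm, so you could be labelling an ordinary restorer as weak.

With Rf(multi), near-sterile F1s can give backcross progeny that set about 2 seeds per spikelet, the normal single-copy level, with no change in dose. This is unexplained and not widely replicated, but it is the outcome I'd expect.

Judge the allele only after crossing your F1, as female, to the 1RS.1BL maintainer. Keep the 1B + 1RS.1BL plants, identified by markers or banding, and score bagged heads beside a single-dose restorer, the tester and wheat-cytoplasm controls. If they match that restorer, report a functional allele. If they stay sterile, backcross further and try a second tester before reporting.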